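A hair cell in cultured mouse ear tissue can keep its bundle and nucleus after heavy cisplatin exposure, yet barely stain for its identifying protein, probably because protein synthesis stalls. Count by that stain, and you record deaths that never happened.

Likewise, sensory neurons given a large dose of a fluorescent gene vector can lose the counterstain that identifies them, possibly through overproduction. Some of the brightest go uncounted, so delivery is understated. In both cases, affected cells shed their identification.

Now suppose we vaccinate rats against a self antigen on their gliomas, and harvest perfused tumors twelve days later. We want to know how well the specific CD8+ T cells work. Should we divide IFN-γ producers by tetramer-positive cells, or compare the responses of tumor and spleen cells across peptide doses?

The division trusts a label to survive the impairment being studied, and when labels fail, the affected cells leave the total. Our label is the tetramer, which needs enough receptors, binding tightly enough. Tumor cells missed by it may still make a little IFN-γ, entering the numerator alone and flattering the result.

In recently vaccinated mice with melanoma, tetramers can find fewer tumor T cells than IFN-γ staining does, even though those cells are impaired. In rats this is a suspicion, so run both assays on split tumor and blood samples, looking for a shortfall confined to tumor.

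Take the second route. Stimulate for five hours with tenfold dilutions from 1 µg/mL peptide, normalize each sample to its top dose, and confirm a plateau. Look for weaker tumor responses at intermediate doses, less IFN-γ per responder, and less degranulation by CD107a staining.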